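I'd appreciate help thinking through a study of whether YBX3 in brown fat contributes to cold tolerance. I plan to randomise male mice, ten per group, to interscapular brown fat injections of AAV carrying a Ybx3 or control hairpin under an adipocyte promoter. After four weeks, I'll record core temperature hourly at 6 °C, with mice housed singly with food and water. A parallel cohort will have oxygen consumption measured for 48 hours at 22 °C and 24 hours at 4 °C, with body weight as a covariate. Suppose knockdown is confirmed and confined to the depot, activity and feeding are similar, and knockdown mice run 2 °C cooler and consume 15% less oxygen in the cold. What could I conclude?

I first ask what these assays were built around: small rodents that lose heat quickly, have active brown fat and burn fuel aerobically to stay warm. Reading them as thermogenesis assumes adequate fuel, comparable movement and no huddling. These mice fit, since they are fed, similarly active and singly housed for the cold challenge, with weight accounted for in calorimetry.

Could they simply be losing more heat? I would then expect higher oxygen consumption as they compensate. Being cooler while consuming less points to inadequate heat production. Cooling itself slows metabolism and may amplify the 15% gap, but something must first have weakened their defence of temperature.

Could the hairpin hit another transcript? The control covers viral delivery and hairpin expression, but not sequence-specific effects. These would have to impair thermogenesis substantially, which is possible but less likely than an effect of the confirmed knockdown. A second hairpin or resistant rescue would settle it.

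I would conclude that YBX3 in interscapular brown adipocytes supports cold-induced heat production and is needed for full acute cold tolerance in male mice. Whether it acts through UCP1, fuel supply or tissue maintenance remains open, so I would next examine depot histology and noradrenaline-stimulated respiration.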